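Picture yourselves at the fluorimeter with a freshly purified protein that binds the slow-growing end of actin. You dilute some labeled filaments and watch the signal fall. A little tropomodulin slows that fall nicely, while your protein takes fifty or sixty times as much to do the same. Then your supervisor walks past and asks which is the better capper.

Ask, "Better at which job?" Barring the entrance can take around a hundredfold less protein than barring the exit, so your apparent loser could win against growth. We know this from just one family in vitro, so test yours.

Cap the barbed ends of some seeds, add either protein, and feed them labeled monomers. Crucially, titrate upward from a few nanomolar, or you may miss the whole transition. Plot initial rate relative to control and find each curve's midpoint. Then give your supervisor two comparisons, one for growth and one for shrinkage, and treat neither as proven affinity.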